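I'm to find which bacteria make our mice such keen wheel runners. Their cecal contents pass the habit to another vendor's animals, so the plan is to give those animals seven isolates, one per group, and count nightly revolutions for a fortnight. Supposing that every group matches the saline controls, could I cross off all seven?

I'd be judging each candidate away from its normal working conditions, where an ability can go unexpressed. That reminds me of fungal secretion screens: better producers can look unremarkable as germlings, probably because their machinery isn't yet under load.

My isolates might need companions that arrive with whole contents but are absent from the purchased mice. Or they might never establish. Seven negatives would be inconclusive, and germ-free recipients wouldn't supply companions either.

I should add each isolate back to our own colony after removing its trait. I'll pilot vancomycin, 0.25 g/L in water for two weeks, and check that running stays down afterward. If so, I'll give eight daily gavages and judge recovery against untreated and antibiotic-only colony mates.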